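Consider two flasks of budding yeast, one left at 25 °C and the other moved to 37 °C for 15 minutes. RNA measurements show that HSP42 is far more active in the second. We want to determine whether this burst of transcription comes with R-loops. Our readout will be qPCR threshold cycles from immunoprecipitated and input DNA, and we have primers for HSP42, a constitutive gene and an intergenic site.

Begin with how signal arises. For S9.6 pulldown of purified DNA, signal is roughly H × s × e + b, where H is hybrid abundance in cells, s is the fraction surviving preparation, e is capture efficiency and b is background. If s approaches zero, only background remains, whatever H was. A constitutive control demonstrates adequate s solely at its own locus. Low survival probably explains misses at acutely induced genes, though direct evidence is scant.

It follows that we should record the hybrids before extraction. Let FLAG-tagged RNase H1 bind them in vivo, fix unpelleted cultures at their own temperatures with 1% formaldehyde for 10 minutes, then shear and precipitate with anti-FLAG. This is R-ChIP.

Each PCR cycle approximately doubles the product, so a 2% input gives:

Percent input ≈ 2 × 2^(Ct_input − Ct_IP).

Because b grows with transcription, heated HSP42 must surpass a heated empty-vector control as well as unheated and intergenic values. Finally, we have substituted enzyme occupancy for H, so we check that a linked phenotype grows in a THO mutant and shrinks with RNase H1 overexpression.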